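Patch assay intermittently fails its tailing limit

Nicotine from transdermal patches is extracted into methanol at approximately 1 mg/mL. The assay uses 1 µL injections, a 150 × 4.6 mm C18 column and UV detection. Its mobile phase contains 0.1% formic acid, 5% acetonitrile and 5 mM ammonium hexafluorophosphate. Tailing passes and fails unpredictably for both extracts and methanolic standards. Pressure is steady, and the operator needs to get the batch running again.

The leading suspect is methanol combined with too little counterion. Protonated nicotine is barely retained with acid alone and relies on chaotropic hexafluorophosphate. At 5 mM, this arrangement can be disturbed by an injection smaller than a thousandth of the void volume. Exactly why remains uncertain. Reinjecting until suitability passes leaves every later sample exposed to the same variation.

1. Make the main correction by preparing the aqueous component with 20 mM ammonium hexafluorophosphate. Keep 5% acetonitrile and 0.1% formic acid throughout, and equilibrate at 25 °C. Expect a retention factor of roughly 6, calculated from retention and void times as k = (tR − t0)/t0.
2. Remove the mismatch too, if recovery allows, by making final extracts and calibrants in mobile phase. This becomes more important as injection volume increases.
3. Where the procedure fixes both salt and solvent, try 0.5 µL and recalibrate at that volume.
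4. Shorten a slow run with heat or acetonitrile first. A plot of log k against organic fraction is approximately straight. Salt dependence can be fitted as k = a + b ln C for concentrations C of 5–40 mM, but this predicts retention only.
5. Verify the repair with about six superimposed runs of the strongest patch extract in its final solvent and volume. Require agreement in width, tailing and shoulders alongside area.
6. Investigate continuing failures by comparing methanol and mobile phase at the same nicotine load. Next, deliver a fixed mass in different volumes. Improvement with mobile phase or smaller volumes indicates a solvent effect rather than overload.
7. Check the UV spectrum of any secondary peak before reporting contamination. Nicotine can give a smaller, later peak with the same spectrum, for example when perchloric acid is the sole additive.

Repeat step 5 whenever the column brand or salt level changes. Support for these settings is limited, and the lowest dependable salt concentration has not been determined.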